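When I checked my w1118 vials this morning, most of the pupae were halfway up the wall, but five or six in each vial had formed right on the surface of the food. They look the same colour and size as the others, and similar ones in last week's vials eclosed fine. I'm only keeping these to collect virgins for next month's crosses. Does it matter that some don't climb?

No, it doesn't matter. A few larvae pupariating on the food is normal in w1118, and yours look healthy and have been eclosing fine. How far they climb varies with moisture, crowding and light, and the adults will be just as good for crosses.

The only practical risk is that pupae on the surface can drown if the food turns soupy. If that starts happening, use fewer parents or push a strip of clean filter paper into the food. About ten females and five males per vial, flipped every two or three days, keeps the density comfortable and gives you a steady supply.

For next month, set up your collection vials about twelve days before you want to cross, assuming they're at 25°C. The first adults will appear around day ten. Remove the parents well before then, clear the vials each morning, and collect within eight hours at 25°C, or within about sixteen if you put them at 18°C overnight. The morning collection is usually the best, and pale females with a dark meconium spot in the abdomen are the safest picks.

When you clear, check the food surface and the folds of any paper, because a male left down there can mate with the next batch. Keep the virgins in groups of up to about twenty for three or four days before using them, and discard any group whose vial has larvae. Eggs alone are fine, since virgins lay unfertilised ones.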